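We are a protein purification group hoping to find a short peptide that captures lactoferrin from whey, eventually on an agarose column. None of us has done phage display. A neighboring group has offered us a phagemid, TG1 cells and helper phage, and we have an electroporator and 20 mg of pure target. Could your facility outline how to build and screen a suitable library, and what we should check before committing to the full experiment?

I would build a random 12-mer library on pIII, aiming for a billion transformants. For a single target, though, buying a premade library is often quicker.

Before committing, sequence the phagemid to confirm its leader, cloning sites and gene III frame. Antibody phagemids often have a long tagged linker before pIII, which can make selective hydrophobic peptides bind blocked wells even when empty vector is clean. If yours does, replace it and any amber codon with three alanines by inverse PCR. The best spacer may vary, so compare both versions on target and blocked wells using a known peptide binder, ideally an aromatic one. Practice a rescue and titration, then run a pilot ligation and sequence 20 clones to check yield and insert quality.

- Clone an NNK-randomized oligonucleotide, pool 10 to 20 electroporations, count transformants and freeze glycerol stocks.
- Grow with 2% glucose to an OD600 of 0.5, add helper at 10 to 20 per cell, then grow overnight at 30°C with both antibiotics and no glucose. Precipitate phage with PEG.
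- Pan three rounds on biotinylated lactoferrin, dropping from 200 to 20 nM and depleting on plain streptavidin beads first. Your 20 mg is ample.
- Add lactoferrin-depleted whey as competitor, and elute with your intended column eluent.
- Test 96 clones by ELISA against lactoferrin, streptavidin and lactoperoxidase, and sequence the specific ones.

Lactoferrin is very cationic and can bind phage nonspecifically, so check empty-vector binding first and wash with 0.3 to 0.5 M NaCl.

Finally, synthesize three to five hits with a C-terminal spacer and coupling handle, and test them on 1 mL agarose columns with real whey. Compare against cation exchange, the established method you need to beat.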